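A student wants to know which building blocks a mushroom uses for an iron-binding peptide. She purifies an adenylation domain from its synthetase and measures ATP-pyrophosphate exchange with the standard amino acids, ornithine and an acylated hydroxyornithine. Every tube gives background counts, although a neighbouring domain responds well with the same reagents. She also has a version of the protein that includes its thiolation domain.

**1. Do the counts show that the protein is inactive?**

No. Label enters ATP only through reversal of adenylation, so an effectively irreversible enzyme looks dead. Evidence on how often this happens is thin, and she should test the forward reaction herself.

**2. What should she run before recloning?**

She should rescreen the panel by hydroxylamine trapping. Each 300 µL reaction contains 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, at pH 8. After 16 hours at 30 °C, she adds 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, centrifuges, and measures absorbance at 540 nm. She subtracts each substrate's no-enzyme blank and takes the strongest signal clearly above the no-amino-acid control. Acylated hydroxyornithine binds iron itself, so it needs mass spectrometry instead.

**3. How should she verify a candidate?**

She should load the phosphopantetheinylated longer protein using magnesium and about two equivalents each of amino acid and ATP. Its intact mass should rise by the amino acid's mass minus 18.01 Da. Excess substrate can add several residues and conceal that shift.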